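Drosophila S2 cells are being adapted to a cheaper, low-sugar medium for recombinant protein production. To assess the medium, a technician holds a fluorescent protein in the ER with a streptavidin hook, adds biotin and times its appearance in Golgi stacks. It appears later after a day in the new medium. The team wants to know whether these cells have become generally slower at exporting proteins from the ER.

Most people would first put more proteins on the same hook. Yet for each protein, observed delay = extra release time + extra transport time. If low sugar slows release, that first term appears in every equation, so agreement cannot isolate the second.

It follows that the release term must vary. In both media, time a self-aggregating FKBP cargo freed by 50 µM synthetic ligand, and measure carrier loading of an endogenously tagged cargo requiring no trigger. Infer general slowing only if both also slow. Fly cells may adapt differently from human cells, so sample early and late.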